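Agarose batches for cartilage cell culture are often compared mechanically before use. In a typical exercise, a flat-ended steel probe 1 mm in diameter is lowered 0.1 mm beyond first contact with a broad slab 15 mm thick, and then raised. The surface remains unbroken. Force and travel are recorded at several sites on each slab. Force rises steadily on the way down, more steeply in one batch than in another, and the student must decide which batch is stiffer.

A rising force needs careful interpretation once a probe has punctured agarose. A thin, sharp tip may then run a straight crack at roughly level force, while a blunt one may drive conical cracks with a slope tens of times greater. Rubbing along the buried shaft can add a rise of its own. Experience differs among laboratories, so anyone interpreting such a trace should image the crack and test for friction on their own apparatus.

Here the surface is unbroken. There is no crack and no buried shaft, so the slope reflects deformation of the gel, and ordinary indentation analysis applies.

1. Subtract the baseline force recorded before contact, and set displacement to zero where the flat face meets the slab.

2. Correct the travel for any deflection of the load cell, using its known compliance. The remainder is the indentation depth.

3. Fit a straight line to force against depth, omitting the initial curved portion where the face is still settling into contact. Call the slope S, and use the same depth interval for every site.

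4. Calculate Young's modulus from the flat-punch relation E = S(1 − ν²)/(2a), where a is the probe radius and ν is Poisson's ratio. For reasonably quick loading of a water-rich gel, take ν as approximately 0.5. With S in mN/mm and a in mm, E is in kPa. The slab is thirty times as thick as the probe radius, so the dish has little influence.

5. Average the sites within each slab, and then report the mean and spread across independently cast slabs of each batch. Compare only measurements made at the same speed and temperature, since agarose relaxes under load.

The batch with the consistently steeper slope is the stiffer one. Neither crack staining nor a lubricated control is needed to reach that conclusion.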